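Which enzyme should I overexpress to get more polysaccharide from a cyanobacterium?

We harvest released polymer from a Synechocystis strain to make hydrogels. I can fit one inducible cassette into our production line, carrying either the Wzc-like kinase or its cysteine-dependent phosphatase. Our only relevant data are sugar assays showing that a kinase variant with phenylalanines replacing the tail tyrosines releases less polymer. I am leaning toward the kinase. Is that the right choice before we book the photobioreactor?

You can't choose yet, because that result fits both options. In these oligomeric kinases, an unphosphorylated tail can bind the adjacent subunit using a tyrosine hydroxyl. Both phosphorylation and substitution with phenylalanine can undo that binding. Your variant might be acting permanently phosphorylated, in which case pushing phosphorylation would cost you yield.

Settle the direction without touching the tail:

1. Locate the Walker A catalytic lysine by alignment and mutate it to alanine. A kinase knockout is no substitute, as secretion may need the inactive protein.
2. Delete the phosphatase in another strain. A catalytic cysteine-to-serine change is also possible, but it may differ in severity.
3. Make the double mutant. It should look like the inactive kinase if the phosphatase acts by opposing that kinase.
4. Run quantitative polymer assays on all three and the parent. Colony appearance can hide gains.
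5. Blot for total kinase and phosphotyrosine. Verify inactivation in the double mutant against the phosphatase mutant, because wild type may already look blank. Kinase abundance can fall even when yield climbs.

If the inactive kinase yields more and the phosphatase mutant less, phosphorylation is a brake, and the phosphatase is the cassette to try. With the opposite result, try the kinase. If both yield less, neither choice is supported: cycling may be required, or you may have lost protein or nucleotide binding. Test any cassette in flasks first.

Your existing variant is a fair unphosphorylated mimic if it matches the inactive kinase. If it doesn't, compare their oligomers by size-exclusion chromatography with light scattering. Include phosphatase-treated wild type, since the protein can purify with phosphate attached.

The evidence for this reversal comes from a single organism, and the structural explanation is indirect, so your first instinct could still be correct. These strains also won't tell you whether the tail or another substrate carries the effect.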